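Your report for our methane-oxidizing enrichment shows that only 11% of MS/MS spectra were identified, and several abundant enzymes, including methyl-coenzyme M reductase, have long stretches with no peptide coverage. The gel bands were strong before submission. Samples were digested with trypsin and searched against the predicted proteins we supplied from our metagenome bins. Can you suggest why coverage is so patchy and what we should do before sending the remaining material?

My best bet is that the database doesn't match the organisms in the sample closely enough. An 11% identification rate is not unusual in metaproteomics, but abundant MCR should be well covered. Keep the remaining material at -80 °C until the existing data have been searched again.

These are the causes to consider, likeliest first:

1. Sequences are missing or wrong. Bins omit genes and collapse strains, and one substitution can hide a whole peptide. Search proteins from the entire assembly, including unbinned contigs, strain variants and common contaminants, and check the mcr genes for frameshifts.

2. Trypsin gives unsuitable peptides. Acidic or hydrophobic stretches can have few cleavage sites, and peptides outside roughly 7 to 30 residues are often missed. A separate Glu-C or chymotrypsin digest should fill some gaps.

3. Peptides are modified. McrA commonly carries methylated residues and thioglycine, so allow methylation (+14.016 Da) and glycine thioamidation (+15.977 Da). This would explain a few gaps, but not the overall rate.

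4. Digestion or recovery was poor, which can happen despite strong bands. SDS extraction, reduction and alkylation, followed by S-Trap or SP3 cleanup, usually helps. Digest overnight at 37 °C with trypsin/Lys-C at 1:50 enzyme to protein.

The quickest check is to digest your MCR sequences in silico. If the gaps fall in very long or short peptides, change the protease. Otherwise, ask for an open search in FragPipe against the expanded database, plus de novo sequencing of good unmatched spectra. Many confident de novo peptides absent from the database point to missing sequences, while weak spectra or missed cleavages in over about 30% of peptides point to preparation.

Then test the fix on 10 to 20 µg of protein before committing the rest. Save a pellet for DNA too, since resequencing the same biomass is the best fallback if the community has shifted.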